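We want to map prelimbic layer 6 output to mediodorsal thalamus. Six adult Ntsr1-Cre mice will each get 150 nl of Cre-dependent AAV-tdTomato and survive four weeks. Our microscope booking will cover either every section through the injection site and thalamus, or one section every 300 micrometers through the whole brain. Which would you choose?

Your first option lets a tool's reputation decide where you look, and that reputation was earned in a different region. A driver can be active in other cell classes when you move it, and a search confined to the expected destination can't reveal where their axons went.

Ntsr1-Cre is known as a corticothalamic line from primary cortex. If it picks out something else in prelimbic cortex, you could see a few cell bodies and an empty thalamus, and discard six good injections as failures.

Labs do get conflicting prefrontal results, each from a handful of mice. With GN220, labeling can be limited to a small layer 5a population with dense axons in nucleus accumbens. With a line listed as GN209, it lies mostly in layer 6, with scattered layer 5 cells and dense thalamic axons. Nobody has established that the founder is the reason, so look up which you have, but check the tissue too.

Take the whole-brain series, and store the intervening sections. Immunostain tdTomato, since native fluorescence misses thin axons. At the injection site, stain calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Cells between the calbindin and Ctip2 bands are in 5a. Image both accumbens and thalamus, and count labeled cell bodies before interpreting a blank thalamus, because sparse labeling alone can produce one. If you find the layer 6 pattern, return to the stored sections for your fine map.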